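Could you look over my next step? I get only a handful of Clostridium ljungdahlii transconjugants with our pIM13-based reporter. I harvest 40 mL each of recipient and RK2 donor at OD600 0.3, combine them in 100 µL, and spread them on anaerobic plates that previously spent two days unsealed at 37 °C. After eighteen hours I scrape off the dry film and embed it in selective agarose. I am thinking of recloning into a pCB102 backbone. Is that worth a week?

Yes, go ahead and reclone. Poor yields can come from the mating itself when a small number of cells sits in liquid on fresh or bagged agar. Your plates have had two days to lose water, however, and you recover a dry film from an ample, concentrated inoculum. Further drying has nothing obvious to fix.

The replicon is the sensible next suspect. In this species, pCB102 can yield around two orders of magnitude more colonies than pIM13, although your insert may behave differently.

Move the reporter across while keeping the resistance marker and transfer origin the same. Mate the old and new versions in parallel from one recipient culture, following your present procedure, and include empty pCB102 vector to reveal any cost of the insert. Embed as before, allow three to seven days, and compare transconjugants per recipient. Finally, recover the plasmid from several colonies into E. coli and digest it to confirm that it arrived intact.

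I wouldn't spend time changing the donor's Dam or Dcm status, which seems to matter little in C. ljungdahlii.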